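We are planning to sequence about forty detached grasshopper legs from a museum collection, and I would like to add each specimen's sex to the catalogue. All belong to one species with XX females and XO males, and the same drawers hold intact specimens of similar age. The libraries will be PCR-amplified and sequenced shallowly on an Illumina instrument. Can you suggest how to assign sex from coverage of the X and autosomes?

Ask the curator for legs from a few intact, unmistakable females. It is tempting to assume that females have an X:autosome ratio of 1, but XX larvae of the nematode *Strongyloides ratti* give around 0.7 in amplified libraries, low enough to be mistaken for males. No more than one dataset backs that value, and experience varies by laboratory. Your grasshoppers may or may not be affected, so check directly.

1. Choose control females similar to the unknowns in stage and preservation, and process all the legs identically.
2. Divide X depth by autosomal depth for each, and call the female mean b.
3. Compare the controls' X and autosomal windows at equal GC content. If the X remains low, review the mapping before continuing with the measured b.
4. Compare each unknown with b for a female and b/2 for a male. This assumes that both sexes share any bias, and its performance on such material is unproven, so leave intermediate values blank.

If the controls are near 1, catalogue the legs against 1 and 0.5. If they are lower, use b and b/2 and mark those entries as provisional.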